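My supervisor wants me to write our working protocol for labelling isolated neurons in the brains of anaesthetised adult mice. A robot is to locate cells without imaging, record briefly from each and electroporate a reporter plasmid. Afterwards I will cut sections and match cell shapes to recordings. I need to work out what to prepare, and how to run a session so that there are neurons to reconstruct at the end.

My instinct is to reach for saline or ACSF, because the tip never enters the cell. That would waste the animals. In blind plasmid electroporation of mouse cortex, both solutions detect neurons but fail to label them. I could have a satisfying day of recordings and learn only a week later that I had no anatomy. Potassium gluconate internal solution gives labelled cells, so it goes at the top of the protocol.

I will make 125 mM potassium gluconate with 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. Plasmid goes in at 0.1–0.2 µg/µl and Alexa-594 at 250 µg/ml, followed by 0.2 µm filtration.

Could I skip the nucleotides? I should not. Poor tolerance of disturbed ion gradients is only one possible reason why saline fails, alongside conductivity, buffering and the nucleotides themselves. The full recipe takes care of each.

For the approach, I want 3–6 MΩ pipettes, about 150 mbar on entry, and about 15 mbar while searching at 2 µm/s. The robot should halt at an 8–10% resistance increase and vent the pressure, with no suction. I then record for 1–2 minutes. To avoid missing quiet neurons, I will probe silent contacts with 2 or 5 ms current pulses, raised from 10 to 200 nA until they spike.

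My starting train will be negative pulses of 0.5–2 ms, at 50 Hz for 0.3–2 s, with enough voltage for about 1–1.5 µA. Sites go about 200 µm apart, and perfusion follows in 4–7 days. Limited experience puts the yield at about half of confirmed neurons. If I get none, I will look at the plasmid, clogged tips and the current actually delivered.

Today I will order the ingredients and write the complete internal solution into the protocol as our standard fill.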